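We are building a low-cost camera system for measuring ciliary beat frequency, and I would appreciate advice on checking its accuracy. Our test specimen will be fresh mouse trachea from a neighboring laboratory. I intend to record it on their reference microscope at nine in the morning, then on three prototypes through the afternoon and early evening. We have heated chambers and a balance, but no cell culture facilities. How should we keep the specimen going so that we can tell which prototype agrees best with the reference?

Most people would put the tissue in phosphate-buffered saline and treat the morning reading as the true value. Without glucose, though, the cilia slow over hours, and your later prototypes would appear to read low.

Make a bath containing 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter. Have your neighbors dissect into it, and keep it at 37–37.5 °C throughout, without refrigerating between sessions. It can support twelve hours of beating with no added calcium, magnesium, buffer or CO₂.

Even then, the specimen is not a fixed standard. Expect it to accelerate by roughly a third, which would make later prototypes appear to read high. Richer medium does not remove the rise. Record the same field on the reference immediately before and after each prototype, at the same temperature and about 300 frames per second. Calculate error as the prototype reading minus the mean of those two reference readings.

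This bath is only lightly tested, so rehearse the whole day once, tracking frequency, pH, beating cell numbers and bead transport.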